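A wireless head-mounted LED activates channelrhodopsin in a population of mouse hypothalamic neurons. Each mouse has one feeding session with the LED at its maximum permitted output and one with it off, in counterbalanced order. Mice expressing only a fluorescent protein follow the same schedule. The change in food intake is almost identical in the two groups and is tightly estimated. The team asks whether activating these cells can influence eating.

Start with what generates each mouse's on-minus-off difference. At light dose d, controls change by H(d), which includes heating and visible glow. Opsin mice change by H(d) + F(A(d)), where A is the change in neural activity and F is its consequence for feeding. Subtracting group means gives

E(d) = mean opsin change − mean control change = F(A(d)).

A zero at maximum output rules out lower-dose effects only if the size of E never falls as d rises. Nothing guarantees this. Strong depolarization can block spiking, and network feedback can oppose the stimulation, so E may peak early, disappear or reverse. Pairing sessions improves precision but still samples a single dose.

Therefore, run both groups at 1, 5, 20 and 100 percent in counterbalanced order, with calibrated output and fixed pulse timing. Estimate each E(d) with a multiplicity-adjusted interval, and test the group-by-dose interaction while accounting for repeated measures. Check movement and replicate any effect in new mice. This argument shows that a hidden effect is possible, and only the series can show whether these cells have one.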